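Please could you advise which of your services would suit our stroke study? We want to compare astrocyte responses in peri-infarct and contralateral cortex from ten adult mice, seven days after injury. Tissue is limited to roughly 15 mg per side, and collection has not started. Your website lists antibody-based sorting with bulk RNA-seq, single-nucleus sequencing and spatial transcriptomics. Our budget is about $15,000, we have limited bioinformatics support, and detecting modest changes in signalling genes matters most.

We recommend antibody-based sorting with bulk RNA-seq, which offers good sensitivity for modest changes and the simplest analysis. Twenty libraries at about 30 million reads each, analysed as pairs, should be feasible within your budget, subject to a quote.

Please pilot two additional injured mice first, as yield from 15 mg is the main risk. We would sort fresh tissue for ACSA-2-high cells, exclude CD45-positive, O1-positive and CD31-positive cells, and use a low-input library kit. Dimmer events can carry neuronal and endothelial RNA, but injury may alter astrocyte staining, so we would check both fractions by qPCR in the pilot. Process both sides together with transcription inhibitors to limit dissociation artefacts, and book before surgery, since the tissue cannot be frozen.

If recovery is poor, single-nucleus sequencing of frozen tissue is the fallback, although your budget would cover fewer samples. Spatial transcriptomics is preferable only if distance from the infarct becomes your main question.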